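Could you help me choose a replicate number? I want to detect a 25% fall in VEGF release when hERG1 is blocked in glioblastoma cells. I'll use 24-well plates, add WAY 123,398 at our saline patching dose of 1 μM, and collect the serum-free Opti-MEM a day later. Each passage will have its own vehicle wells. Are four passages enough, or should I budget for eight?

Drift between passages is the usual concern, but your paired vehicle wells allow for it. Your expected effect, though, assumes that potency survives a change of solution. Whenever it doesn't, the real treatment is weaker than the intended one, and replication just measures a shrunken effect more precisely.

That applies to your move from saline to Opti-MEM. For reasons still unsettled, a quarter of an hour in the warm medium strips 1 μM WAY 123,398 of much of its blocking effect, with no serum present. Eight passages could buy you a very convincing false negative.

Measure block in incubated medium before fixing the number. Make doses from 1 to 40 μM, and compare fresh saline solutions with Opti-MEM solutions held for 15 minutes at 37°C or for 24 hours with cells. Test them on hERG1 tail currents under voltage clamp, including medium without drug. Next, pilot a secretion series reaching a dose that still blocks strongly after the full day, and use its paired variability to calculate your replicates. Without that verified block, report a null as inconclusive at any sample size.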